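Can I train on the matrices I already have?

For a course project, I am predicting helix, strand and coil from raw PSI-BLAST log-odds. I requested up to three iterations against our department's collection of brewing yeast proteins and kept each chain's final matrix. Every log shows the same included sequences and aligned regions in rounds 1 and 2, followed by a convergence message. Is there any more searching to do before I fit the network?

Your second round included exactly the same sequences as your first, so the final matrices already represent the first-round hits. Go ahead and use them.

Keeping only the last profile becomes a concern when iteration keeps adding distant relatives, as it often does in UniRef90. Their local structures can differ from the query's, and stacking rounds 1 and 2 can then outperform round 3 by a point or two. Your searches added nobody, so recovering an earlier matrix would give you almost duplicate columns.

Check that each matrix has one row per residue, take its 20 raw log-odds columns, and attach the one-hot sequence. Fit the network and choose its settings on validation chains. Then report a single evaluation on test chains sharing less than 25% identity with any training or validation chain.

If you later move to a database where the hit lists keep growing, save every round and compare the early pair with the final profile over several seeds. The benefit has not been consistent everywhere, so measure it before adopting it.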